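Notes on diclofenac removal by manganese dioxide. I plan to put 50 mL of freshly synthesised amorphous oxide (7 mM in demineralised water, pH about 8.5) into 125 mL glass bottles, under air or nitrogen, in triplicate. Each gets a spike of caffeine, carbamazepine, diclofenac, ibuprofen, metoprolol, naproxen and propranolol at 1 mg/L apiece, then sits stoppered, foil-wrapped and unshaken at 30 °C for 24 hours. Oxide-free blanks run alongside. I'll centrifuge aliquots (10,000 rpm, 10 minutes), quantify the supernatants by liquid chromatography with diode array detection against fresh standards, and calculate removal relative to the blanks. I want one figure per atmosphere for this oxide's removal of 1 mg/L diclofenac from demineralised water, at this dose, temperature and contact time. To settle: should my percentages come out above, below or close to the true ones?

Let's put the amounts side by side. We have 350 µmol of oxide, about 30 mg, against 0.17 µmol of diclofenac and roughly 1.3 µmol of the other six drugs. Bulk oxidant cannot run out. But the reaction happens at the surface, and at a rough 200 m²/g and two sites per square nanometre, we have about 20 µmol of sites. Only a minority will oxidise diclofenac readily, especially at pH 8.5, where the oxide is a weaker oxidant. If that minority is a few percent, we have under 1 µmol to share.

So who else wants those sites? Caffeine, carbamazepine and ibuprofen should be largely spectators. Metoprolol and propranolol matter more, because they are cations attracted to a negative surface that repels the diclofenac anion. Together they supply about 0.4 µmol, twice the diclofenac and plausibly comparable to the reactive pool. Any oxidation of them also leaves products and reduced manganese that inhibit the surface. The oxide-free blanks cannot show this.

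How much inhibition would matter? With roughly first-order loss, a 30% slower rate turns 80% removal into about 68%. We don't know the reactive fraction, but that much slowing is credible, and it would be hidden only if removal were nearly complete or negligible anyway.

Pulling the other way, the reaction continues during centrifugation. Ten minutes against 1,440 is under 1% extra contact, so we can dismiss that.

We should therefore expect percentages below the true values for diclofenac alone, probably modestly, and not necessarily by the same amount under air and nitrogen. The size of the gap needs a test. Let's take the two reported figures from bottles containing only diclofenac, with matching blanks and the same oxide batch and pH, and report the seven-drug results separately as removal from a mixture.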